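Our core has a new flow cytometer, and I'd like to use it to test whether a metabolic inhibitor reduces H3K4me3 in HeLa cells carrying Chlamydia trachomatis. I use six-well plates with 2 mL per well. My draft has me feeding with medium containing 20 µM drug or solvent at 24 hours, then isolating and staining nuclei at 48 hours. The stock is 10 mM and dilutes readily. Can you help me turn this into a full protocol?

Change the feeding step first. Fresh medium partway through infection dampens the later rise in H3K4me3 even without drug. Your solvent sample would remain a legitimate control, but its bright population could shrink with nothing on the plots to warn you.

1. Keep the original medium. The stock volume is culture volume × target / (stock − target), which is 2,000 × 20 / 9,980, or about 4 µL. Blend it into 100 µL taken from that well, pipette it back and rock. Deliver solvent the same way.
2. Add wells that are never disturbed and wells that receive only fresh medium. Run all four conditions in triplicate, infected and mock.
3. Gate on single nuclei, excluding bacterial debris. Record fluorescence and the percentage above twice the condition-matched mock mean.
4. Confirm hypermethylation in undisturbed infected samples, and use the fed samples to size the loss. The benefit of this dosing route is inferred, so check that solvent samples retain the signal before comparing them with drug.
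5. Stain inclusions in parallel wells, because a drug that restricts bacterial growth can lower the mark indirectly.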